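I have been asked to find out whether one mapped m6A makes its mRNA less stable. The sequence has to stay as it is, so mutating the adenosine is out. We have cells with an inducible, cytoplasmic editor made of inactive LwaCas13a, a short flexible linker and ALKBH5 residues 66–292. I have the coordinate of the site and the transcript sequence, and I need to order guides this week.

My instinct is to leave the adenosine unpaired, since ALKBH5 prefers single-stranded RNA. But this fusion has very little reach, and a guide just 3 nt away can fail. I need the spacer to cover the methylated base.

Calling that base 0, I will take −14 to +13, check that these 28 nt are unique, and order the reverse complement. The best position within the spacer is unsettled, so I will add two shifted windows that still contain 0. Evidence for the sharp boundary is thin, and a flanking guide, my likely negative control, will let me check it.

After about 24 hours of induction, I will measure the site by SELECT, an elongation and ligation qPCR assay. Relative product is 2^(−ΔΔCt), normalised to an unmethylated position on the same transcript and to uninduced cells. More product means less methylation, and I expect only partial removal.

The best guide goes into the decay experiment. I also need a non-targeting guide, and my chosen guide with the inactive H204A fusion, because covering the site could itself block a reader protein.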